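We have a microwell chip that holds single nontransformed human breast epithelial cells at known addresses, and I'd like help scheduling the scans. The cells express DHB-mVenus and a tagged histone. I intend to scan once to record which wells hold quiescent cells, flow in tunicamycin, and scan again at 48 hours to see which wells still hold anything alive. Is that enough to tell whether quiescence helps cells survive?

Your two scans leave 48 hours unobserved, and a well's address preserves only the cell's identity. Unfolded-protein stress rapidly pushes cycling human epithelial cells into quiescence, so many "cycling" wells will hold quiescent cells. Equal survival would not exclude protection.

Put the chip on an incubated stage and scan every 12 minutes, for 16–24 hours before tunicamycin and throughout exposure. Measure CDK2 activity as cytoplasmic over nuclear reporter signal. A cycling lineage has converted if its ratio drops below 0.6 without mitosis, or its daughters hold at 0.5 or less from 3 hours after anaphase.

Draw separate Kaplan–Meier curves for already quiescent, converting and persistently cycling wells, ending each when its last cell dies. Expect the persistent ones to do worst. Early deaths count as persistent and may flatter the converters, so also classify wells alive at a fixed time and count only later deaths.

Book the microscope for three days, and load wild-type and p21-knockout cells, which lack spontaneous quiescence, into both tunicamycin and vehicle lanes as your cross-check.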